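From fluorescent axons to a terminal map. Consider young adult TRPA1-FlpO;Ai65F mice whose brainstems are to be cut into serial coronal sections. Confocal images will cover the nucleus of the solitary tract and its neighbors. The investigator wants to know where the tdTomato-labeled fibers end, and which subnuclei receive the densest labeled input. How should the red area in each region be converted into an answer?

The usual approach is to threshold the image and divide red area by regional area, and its weakness is that anything red counts as fiber. Whether that matters follows from the sources of the signal.

With the threshold set above autofluorescence, write the red area as R = F + V, where F comes from Flp-labeled neurons and V from vessels that make tdTomato without Flp. For a region of area A, the estimate R/A exceeds the desired F/A by V/A.

In the gut, bladder and trachea of Ai65F mice, many vessels contribute to V. Images show this repeatedly, although they put no number on it, and matched reporter-only tissue is needed to tell the terms apart. The brainstem, however, is central nervous tissue, which is essentially spared. Hence V is approximately zero and R/A is approximately F/A.

Neurons that escape labeling would matter for a claim about all TRPA1 input, but this question concerns only the labeled fibers. Use one threshold throughout, exclude cell bodies and passing tracts, and rank the terminal fields by R/A as usual.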